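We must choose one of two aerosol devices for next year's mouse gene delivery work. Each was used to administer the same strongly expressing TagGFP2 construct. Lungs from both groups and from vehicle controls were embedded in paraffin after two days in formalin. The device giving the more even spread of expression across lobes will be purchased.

The ranking depends on reliable expression maps, which residual TagGFP2 fluorescence may supply without two days of antibody work. We will therefore begin with direct imaging. After brief melting at 60°C, slides will spend 3 minutes per bath in two xylenes, 95% and 75% ethanol, and water. We will skip retrieval, which risks quenching the reporter, mount with aqueous DAPI antifade, and photograph all groups at one exposure.

Not every laboratory sees fluorescence survive. Before ranking devices, we will immunostain sections adjoining a bright region and any apparently empty lobes, using antibody maps if they disagree.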